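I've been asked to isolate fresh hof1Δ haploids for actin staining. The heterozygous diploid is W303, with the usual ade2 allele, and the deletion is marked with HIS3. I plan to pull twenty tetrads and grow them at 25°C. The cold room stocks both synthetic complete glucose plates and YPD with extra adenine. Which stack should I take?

The familiar objection to synthetic plates is that ammonium sulfate weakens G418 selection, but I'm scoring histidine prototrophy, so that doesn't apply.

I notice that I want to give the weakest cells the richest food, and to trust a cool incubator to do the rest. Yet what makes a healthy strain grow fastest needn't keep a damaged one alive, and its temperature limit can move when the medium changes. Only knowledge of the particular mutant tells me which way. For this one, rich plates would give me handsome His-negative colonies and nothing to stain.

The known behaviour of W303 hof1Δ is that its spores die on YPD at 25°C, even with added adenine, while most grow on synthetic glucose medium. There is no established mechanism. I'll take the synthetic complete stack, after checking that the recipe includes adenine, tryptophan, leucine, histidine and uracil. I'll keep the plates at 25°C, since the spores fail at 30°C even on these, and look for small colonies from about day four to day seven. Scoring will be on synthetic medium lacking histidine, and patches, freezer cultures and the overnight culture for staining will all stay in synthetic complete at 25°C.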